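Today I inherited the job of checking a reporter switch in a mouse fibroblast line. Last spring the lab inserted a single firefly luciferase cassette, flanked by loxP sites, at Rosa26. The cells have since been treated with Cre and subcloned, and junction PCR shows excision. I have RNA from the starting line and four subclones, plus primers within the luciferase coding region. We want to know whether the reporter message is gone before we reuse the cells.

The target is a firefly sequence that entered these cells last spring as one cassette, and that settles how much checking I need.

With a native mouse gene, I would start by searching genome assemblies for retrocopies. These arise when a spliced mRNA is reverse transcribed and inserted elsewhere, and they are inherited if that happens in the germline. A transcribed copy that retains both primer sites can give a normal-sized band in a perfect knockout, even with clean no-RT controls. I would then have to identify the product by sequencing or a diagnostic digest.

Luciferase has no history in the mouse germline, so there are no inherited copies to find. The straightforward assay will do. I'll treat the RNA with DNase, run reactions with and without reverse transcriptase, and include water and a housekeeping transcript. If the starting line gives a band and a subclone with good cDNA gives none, I'll score that subclone as negative. If a band persists, I'll look for unexcised cells or carryover.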